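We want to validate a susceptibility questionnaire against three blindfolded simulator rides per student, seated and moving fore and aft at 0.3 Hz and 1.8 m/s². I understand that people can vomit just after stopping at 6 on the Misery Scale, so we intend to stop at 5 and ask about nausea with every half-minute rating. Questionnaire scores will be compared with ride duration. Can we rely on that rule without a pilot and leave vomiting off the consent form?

No. Yours is the right rule to try first, but nobody has established that it prevents vomiting. The danger at 6 is real, yes: over several such rides, roughly a quarter of riders retch or vomit once or more within 30 seconds of reporting it.

Pilot your rule, watch each student for five minutes afterward, and ask about nausea's onset and strength. Even a clean pilot cannot certify safety. Keep vomiting on the form and bags and cleaning supplies aboard, and stop at 5 or higher, or at any earlier yes.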